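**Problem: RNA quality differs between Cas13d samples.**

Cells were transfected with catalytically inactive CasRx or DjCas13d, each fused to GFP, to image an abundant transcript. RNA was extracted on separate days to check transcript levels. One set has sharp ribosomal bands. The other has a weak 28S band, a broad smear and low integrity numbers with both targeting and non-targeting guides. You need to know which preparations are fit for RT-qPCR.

**Solution:** Take the traces at face value and replace the degraded preparations. With active Cas13d orthologs, rRNA can misrepresent which enzyme does more collateral damage, and guide-dependent loss of an untargeted reporter is the better comparison. These imaging proteins lack that cleavage activity, so a smear that also appears in controls points to ordinary degradation.

Repeat the harvest with both sets side by side. Lyse the cells promptly, use fresh RNase-free reagents and keep the purified RNA cold. Proceed with samples that meet your normal integrity threshold.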